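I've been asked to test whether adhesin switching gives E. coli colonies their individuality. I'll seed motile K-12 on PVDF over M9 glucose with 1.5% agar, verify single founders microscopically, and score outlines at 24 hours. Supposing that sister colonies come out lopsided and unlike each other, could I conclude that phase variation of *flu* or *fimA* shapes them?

Merged colonies would be most people's objection, but verifying the founders deals with that.

The inference works by elimination, though, and it dismisses movement on the strength of a surface that the cells aren't on. When a safeguard doesn't reach its target, the supposedly excluded process carries on, and its effects get credited to the favoured hypothesis.

My safeguard is the hard agar, which doesn't immobilize cells on an overlying membrane. Flagellar movement there makes colonies asymmetric and variable within a day. I'd see the predicted irregularity and wrongly take it as proof of adhesin switching.

I therefore need to delete *fliC* first, leaving *flu* and *fimA* untouched. In this system that alone gives reproducible, axially symmetric colonies, so gross irregularity is no reason to remove the adhesins. I'll confirm round outlines and matching directional profiles at 24 hours, and then look for any subtler effect of switching with reporters built in the ΔfliC parent.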